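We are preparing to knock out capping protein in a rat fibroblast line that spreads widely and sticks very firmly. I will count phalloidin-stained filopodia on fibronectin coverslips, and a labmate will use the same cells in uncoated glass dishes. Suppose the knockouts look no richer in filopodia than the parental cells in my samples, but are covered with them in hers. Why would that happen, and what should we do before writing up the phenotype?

That pattern is known in mouse NIH 3T3 fibroblasts. Without capping protein, they form numerous filopodia on bare glass or poly-L-lysine. On fibronectin the phenotype is masked, and they instead acquire dense stress fibers and more and larger focal adhesions than their parent line. Your rat cells could do likewise, which you can test directly.

The reason has not been settled. Strong adhesion and spreading might raise membrane tension until filopodia cannot push out. Alternatively, stress fibers and adhesions might use up the actin and assembly factors that filopodia require. The plan is the same in either case.

1. In a single experiment, prepare bare coverslips and coverslips coated with 20 µg/mL fibronectin for one hour. Put knockout and parental cells on each. This comparison matters most, since fibronectin alone could give a false negative.
2. Use the same serum and plating time throughout, so that differences between your routines do not pass for a surface effect.
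3. Rinse and fix with care, as the knockouts may be barely attached to glass.
4. Stain with phalloidin, count filopodia per cell, and calculate knockout minus parental for each surface.
5. Record movies of parallel cultures to confirm that the projections extend outward. A loosely attached cell can leave retraction fibers that resemble filopodia once fixed.

If the excess is larger on glass, you have shown masking in your line, without identifying its mechanism, and should retain both surfaces. If it is clear and similar on both, fibronectin will serve from then on. If it appears on neither, repeat on poly-L-lysine, because matrix proteins accumulate on glass, and restrict any negative statement to the surfaces you tried.

Should the outcome be the one you imagine, report that capping protein loss induces filopodia on glass, and show the fibronectin result next to it.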